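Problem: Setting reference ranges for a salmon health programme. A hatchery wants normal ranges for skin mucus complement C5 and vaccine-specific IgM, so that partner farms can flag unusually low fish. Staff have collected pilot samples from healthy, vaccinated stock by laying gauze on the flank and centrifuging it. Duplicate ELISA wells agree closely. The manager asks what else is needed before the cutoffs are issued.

Absorbents keep back some proteins more than others, so repeatable readings can still set cutoffs too low. In salmon, gauze tends to lose specific IgM but spare C5, wipes do the opposite, and cotton loses both. Evidence across brands is thin, so check yours. Split scraped mucus into equal aliquots, spin them through filters with each material or with none, and assay both proteins. Calculate percentage recovery as 100 × absorbent concentration / no-absorbent concentration. Choose a material with high, steady recovery for each protein, resample where necessary, and specify that product alongside its range.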